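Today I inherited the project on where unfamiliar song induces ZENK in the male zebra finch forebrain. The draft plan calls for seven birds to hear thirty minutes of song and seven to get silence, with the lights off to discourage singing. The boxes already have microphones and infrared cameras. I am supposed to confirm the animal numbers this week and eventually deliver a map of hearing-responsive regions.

A quick subtraction would have me labeling movement areas as auditory. Finches hop to song even in the dark, and hopping induces ZENK around the anterior song nuclei and lateral to HVC and RA.

So what I need is seven still listeners. I'll pilot on camera, find the fraction p that stay awake, silent and still, and request 7/p. Losing half would mean fourteen playback birds, though that rate is poorly established and mine could be worse. Controls need spares too, since their own rustling activates auditory areas.

The video has to decide who counts. I'll get hops, steps and wing movements scored blind for the session and preceding hour. Before seeing any sections, I'll fix one cutoff from resting controls and apply it to both groups. I'll report exclusions, as I may be selecting less responsive birds.

Movers become their own group. Signal in anterior striatum or cerebellar lobule VI sends me back to a still bird's footage. A region goes on my map when still listeners exceed still controls.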